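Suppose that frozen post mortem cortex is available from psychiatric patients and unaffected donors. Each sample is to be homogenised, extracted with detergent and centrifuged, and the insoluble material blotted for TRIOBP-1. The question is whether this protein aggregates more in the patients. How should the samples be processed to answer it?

A pellet holds whatever sediments and survives washing. Its signal is therefore the sum of retained aggregate and retained protein in other assemblies, and it measures aggregation only when the second term is small.

For an actin-binding protein, that cannot be assumed. Rodent brain pellets still contain actin after 1% NP-40, 0.2% sarkosyl and 1.5 M NaCl. In some human cortex, such mild pellets show about half as much TRIOBP-1 in schizophrenia and depression as in controls, while stringent pellets are positive far more often in patients. It follows that the preparation must remove actin while sparing aggregates.

1. Keep everything at 0–4 °C, and include 50 mM HEPES pH 7.5 throughout extraction and washing. Homogenise to 10% (w/v) in 250 mM sucrose, 5 mM MgCl2, 100 mM potassium acetate, 2 mM PMSF and protease inhibitors.
2. Add Triton X-100 to 0.5% and spin at 20,000 × g for 20 minutes. Resuspend in the same Triton buffer and repeat. Subsequent spins take 45 minutes at 130,000 × g.
3. Wash twice in 1.6 M sucrose, 100 mM potassium acetate, 1 mM PMSF and 0.5% Triton.
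4. Rotate for 16 hours in 1 M NaCl, 20 mM MgCl2, 30 mM CaCl2, protease inhibitors and 40 units/mL DNase I. Spin, then wash once without DNase and twice in 0.5% sarkosyl.
5. Dissolve in 10 mM Tris, 0.5 M triethylammonium bicarbonate, 8 M urea and 1% SDS. Blot beside the homogenate, scoring faint bands blind as present or absent. Absence does not exclude aggregation, since even aggregated tau is partly lost.

Run this first on tissue with a known aggregate, comparing input and pellet. Try harsher washes if actin persists or gentler ones if the aggregate vanishes, and turn to imaging if nothing works. When actin is gone and the aggregate remains, process the donors and count their TRIOBP-1 bands as likely aggregate.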